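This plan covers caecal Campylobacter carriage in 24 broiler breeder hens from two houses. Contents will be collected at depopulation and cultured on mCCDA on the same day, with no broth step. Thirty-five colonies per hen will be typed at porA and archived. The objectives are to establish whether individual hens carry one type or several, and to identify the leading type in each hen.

Composition will be measured by deep sequencing of caecal DNA and whole-plate sweeps. With 35 matching picks, the bound 1 − 0.05^(1/n) would cap other types at about 8% with 95% confidence, but only among pickable colonies. Abundant types often grow on the plate yet escape picking, and a minority type can supply every isolate. Further picking would not remove this bias.

1. Mix each sample, freeze one portion and plate another. Take the archive isolates, then collect all growth, including confluent patches.
2. Extract DNA from the sweep and, using bead beating, from the frozen portion. Relieve inhibition by dilution, beginning at 1:10.
3. Run triplicate high-fidelity PCRs of the porA short variable region, including blanks and a mixture of known composition. Sequence deeply.
4. Resolve exact variants without imposing one length. Exclude chimeras, sequences containing stop codons and variants with ten or fewer reads across the dataset. Flag remaining rare variants as possible errors or barcode cross-talk.
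5. Verify that rarefaction curves level off, then subsample to a common depth.
6. Calculate Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ), where pᵢ and qᵢ are the direct and sweep proportions of type i. Expect broad agreement with occasional large departures. Rank types by direct reads and use sweeps to establish culturability.
7. For each type absent from the n picks, calculate (1 − p)^n from its read frequency p. At p = 0.3 and n = 35, unbiased picking would miss it about four times in a million, so its absence would signal systematic disagreement.

Where only picks are available, we will list the types detected and claim neither dominance nor single-type colonisation.

Support for this approach is limited to a few flocks and one medium, and it lacks calibration. Our known mixture will check for PCR bias. We will apply no correction factor to picks, and will note that one porA type may contain several strains.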